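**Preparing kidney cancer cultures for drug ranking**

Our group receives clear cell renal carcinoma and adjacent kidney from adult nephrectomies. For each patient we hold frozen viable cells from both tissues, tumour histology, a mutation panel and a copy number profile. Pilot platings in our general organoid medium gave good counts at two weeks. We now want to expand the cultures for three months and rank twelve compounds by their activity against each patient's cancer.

An organoid count includes every epithelial population that can grow, and a tumour digest often carries normal kidney cells. These benefit from R-spondin1 and A83-01, which the carcinoma generally does not need. After months in a general medium, a drug ranking may therefore describe normal kidney.

1. **Leave out R-spondin1 and A83-01 from the first plating, and keep EGF.** This choice matters most. VHL loss induces autocrine EGFR ligands, but most tumours still need added EGF.
2. **Make the medium.** Use Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190. These are conventional starting amounts. Noggin and FGF10 are generally unnecessary.
3. **Establish the cultures.** Include 10 µM Y-27632 during dissociation and for seven days to aid survival. Seed about 20,000 cells per 40 µL dome of over 75% Matrigel. Split 1:2 to 1:3 every two to three weeks.
4. **Test both tissues in parallel.** Plate equal cell numbers from several tumours and adjacent kidney in rich medium containing every factor above, and in versions lacking one each. Only the normal cultures can show whether an omission is selective.
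5. **Score at two weeks.** Divide each count by that sample's rich medium count. Drop factors whose tumour ratio stays near one, especially where the normal ratio falls. Inspect shape too, since tumours can turn cystic without SB202190.
6. **Passage with the omissions combined.** Factors can cover for one another, so follow growth through several splits.
7. **Confirm identity before dosing.** Compare histology, mutations and copy number with the parent tumour. Follow 3p loss and any VHL mutation, treating a falling mutant allele fraction as a warning of overgrowth. This check is necessary because the medium's protective effect in mixed cultures is unmeasured.

Retest requirements before using this entry for rarer subtypes or childhood tumours.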